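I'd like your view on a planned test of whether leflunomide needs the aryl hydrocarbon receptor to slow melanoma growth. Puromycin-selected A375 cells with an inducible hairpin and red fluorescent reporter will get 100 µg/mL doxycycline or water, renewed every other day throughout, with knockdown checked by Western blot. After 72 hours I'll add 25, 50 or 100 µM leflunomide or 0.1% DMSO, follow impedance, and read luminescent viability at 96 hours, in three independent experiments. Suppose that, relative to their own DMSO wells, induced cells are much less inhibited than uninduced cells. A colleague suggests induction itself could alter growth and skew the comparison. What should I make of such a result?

Normalising each group to its own DMSO wells removes a difference in starting signal, but it does not remove a difference in growth rate. A cytostatic drug appears weaker in cells that are already dividing slowly. As a rough illustration, halving the growth rate of cells that would double four times leaves 25% of the control signal, whereas doing the same to cells that would double once leaves about 71%. Substantial slowing could therefore produce the whole result without any change in drug mechanism.

Hairpin and red reporter expression alone would usually impose a modest burden. The doxycycline dose is much more serious. At 100 µg/mL, roughly 200 µM, it is some fifty to a thousand times the usual inducing concentration. It is well within the range that inhibits mitochondrial translation and slows mammalian cell proliferation, and exposure here lasts three days before leflunomide is even added. The water controls experience none of this.

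There is also a direct overlap with the drug's action. Leflunomide's active metabolite inhibits dihydroorotate dehydrogenase, which needs a working respiratory chain to reoxidise ubiquinone. Doxycycline can deplete that chain and so alter the response in either direction. Agreement between impedance and ATP luminescence would not resolve this, because both register slowed growth, and the Western blot establishes only that knockdown occurred.

The colleague's concern is thus well founded, and the result would not show that leflunomide needs the receptor. Doxycycline-impaired cells with little growth left to inhibit are a likely explanation, although a receptor contribution remains possible. Titrate to the lowest dose giving knockdown, probably 0.1 to 1 µg/mL, treat a non-targeting hairpin line identically, and compare growth rates from the time of drug addition. Protection confined to normally growing knockdown cells, ideally reversed by hairpin-resistant receptor, would support dependence.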